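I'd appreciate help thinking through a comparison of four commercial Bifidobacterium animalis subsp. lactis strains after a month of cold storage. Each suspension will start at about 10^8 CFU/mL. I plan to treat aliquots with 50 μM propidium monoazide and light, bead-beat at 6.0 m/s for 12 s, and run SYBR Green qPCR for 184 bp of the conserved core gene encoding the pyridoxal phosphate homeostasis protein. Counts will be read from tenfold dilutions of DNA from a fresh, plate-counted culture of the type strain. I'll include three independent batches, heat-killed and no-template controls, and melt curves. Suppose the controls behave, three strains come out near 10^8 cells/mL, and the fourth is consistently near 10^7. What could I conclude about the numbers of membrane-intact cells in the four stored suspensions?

A cell leaving a month of cold storage may be intact, leaky or already lysed. During the dark incubation, propidium monoazide enters it only if its membrane is compromised, and light then fixes the dye to its DNA, blocking amplification. An intact cell excludes the dye even if dormant, and brief handling is unlikely to rupture this robust organism. Some damaged cells could escape suppression with a 184 bp target, but the heat-killed controls argue against substantial leakage of signal.

The cell next meets the beads. Twelve seconds may leave some thick walls unbroken, so the fourth strain could be undercounted if it resists lysis or amplifies poorly. However, it would need to yield ten times less signal per cell, about 3.3 cycles. Commercial strains of this subspecies are nearly identical genetically, so their walls, primer sites and copy number for this core gene should be very similar. Differences in capsule, chromosome replication or storage-induced toughness might plausibly contribute roughly twofold, but tenfold is unlikely. Incomplete lysis shared with the standard largely cancels.

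The fresh standard may contain more genomes per colony-forming unit than stored cells do, which shifts the absolute scale modestly but affects all four strains alike.

The supported conclusion is that three suspensions retain about 10^8 membrane-intact cells/mL, while the fourth has roughly tenfold fewer, consistent with losing about 90% during storage. These are approximate CFU-equivalent counts of intact cells, and plating would be needed to say how many can still grow.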